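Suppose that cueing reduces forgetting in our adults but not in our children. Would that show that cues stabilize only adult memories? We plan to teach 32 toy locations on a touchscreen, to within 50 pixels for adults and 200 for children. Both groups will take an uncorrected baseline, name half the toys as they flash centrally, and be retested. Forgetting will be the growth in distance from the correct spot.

Inattention to the cues is the obvious objection, but naming the toys shows that the children see them. Notice instead that one group may finish training much farther from the targets. The larger a standing offset, the less a given sideways movement adds to total error, so the same score can be less responsive in that group.

A 30-pixel sideways slip adds 16 pixels to an adult's 20-pixel miss, but only four to a child's 120-pixel miss. Cues probably preserve whatever position was learned, so equal stabilization could masquerade as a developmental difference, despite your baseline subtraction.

You'd need to compare how far each toy moves from its own baseline placement. Exclude likely baseline guesses and match cued and uncued toys on initial error. Children's misses might be largely noise, so first check in each group, pooling conditions, that movement averages less than final error for most participants. Where it doesn't, error is safer. If both groups pass, test directly whether uncued minus cued movement differs by age, and report accuracy with it.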